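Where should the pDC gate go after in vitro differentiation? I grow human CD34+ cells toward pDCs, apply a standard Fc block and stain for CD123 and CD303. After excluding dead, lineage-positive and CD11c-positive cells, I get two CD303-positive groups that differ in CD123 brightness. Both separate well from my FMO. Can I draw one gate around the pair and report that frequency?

Restain with purified human IgG and a commercial Fc blocker together before merging anything. Try 2.5 µL each of IgG and TruStain FcX in 50 µL for 15 minutes at room temperature, then add antibodies directly. Titrate the IgG, since stocks differ. CD123-intermediate cells can bind the CD303 reagent nonspecifically, probably via CD64, even after standard blocking, and omitting that reagent in an FMO cannot test this. Evidence is limited, so run your current stain alongside. Expect false signal to nearly vanish while CD123-high cells stay positive, and report those. Verify lingering intermediate signal by sorting for CLEC4C mRNA measurement.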